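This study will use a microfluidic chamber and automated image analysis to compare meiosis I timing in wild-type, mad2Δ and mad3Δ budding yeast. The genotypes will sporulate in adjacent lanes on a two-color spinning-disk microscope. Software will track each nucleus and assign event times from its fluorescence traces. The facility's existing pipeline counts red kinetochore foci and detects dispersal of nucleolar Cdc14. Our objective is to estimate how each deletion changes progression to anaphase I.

The anaphase detector will be changed to read Rec8-GFP in all lanes. Cdc14 release frequently precedes kinetochore splitting in mad2Δ, though not in mad3Δ, so the existing detector could create a false difference in metaphase length between the mutants.

The software will assign t0 at kinetochore reclustering, t1 at splitting into two foci, and t2 at the start of an abrupt, sustained decline in bulk Rec8. Residual pericentromeric signal will be allowed. One threshold will be locked after calibration against poleward separation in pilot recordings of all three genotypes.

The primary outcomes will be t1 − t0 and t2 − t1. Their sum will be secondary, because MAD2 deletion prolongs the former while shortening the latter.

Any Cdc14 imaging will use separate strains. Quality filters will not reject tracks in which release precedes splitting, as this would selectively discard affected cells. The offset between release and Rec8 loss is not established and will be estimated relative to splitting. Effects absent from mad3Δ will not be attributed to checkpoint loss.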